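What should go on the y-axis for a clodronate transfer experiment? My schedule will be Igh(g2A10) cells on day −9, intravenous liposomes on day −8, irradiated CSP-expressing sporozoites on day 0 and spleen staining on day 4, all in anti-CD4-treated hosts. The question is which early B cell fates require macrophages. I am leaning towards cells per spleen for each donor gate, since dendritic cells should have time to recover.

Make your first panel total B cells per spleen, and let it determine the other axes. Waiting for dendritic cells doesn't guarantee a normal B cell compartment. On your schedule, CD4-depleted mice can end up with far fewer splenic B cells of all kinds. Donor germinal centre and memory counts go down roughly in step, and plasmablasts go down further. A per-spleen plot makes that look like failure across the board.

Not every lab sees the same thing, so run counting beads on your own clodronate and empty-liposome samples. If the totals agree, your proposed axis is fine.

If they drop, plot 100 × cells in the donor gate ÷ total B cells from the same mouse. Back that up with three or four unimmunized recipients per treatment, looking for similar donor frequencies among B cells, as it isn't settled that unprimed donor cells follow the pool. Then add a panel showing each gate as a percentage of donor cells, which uniform loss won't alter. Describe any gate that stays low as selectively reduced by clodronate.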